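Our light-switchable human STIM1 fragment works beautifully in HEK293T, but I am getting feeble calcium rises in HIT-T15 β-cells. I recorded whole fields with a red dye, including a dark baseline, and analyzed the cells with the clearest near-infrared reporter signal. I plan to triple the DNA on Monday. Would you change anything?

Hold off on the extra DNA. In these cells, an actuator relying on endogenous Orai can respond less as expression rises, so your clearest cells may be your weakest. Reanalyze every positive cell, including faint ones and nonresponders. Plot (F − F0)/F0 at about 100 seconds against reporter intensity and test the correlation two-sided. If it slopes downward, reduce the DNA or co-express human Orai1 from the same transcript. With the matching channel supplied, bright cells should recover, and responses should depend little on expression.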